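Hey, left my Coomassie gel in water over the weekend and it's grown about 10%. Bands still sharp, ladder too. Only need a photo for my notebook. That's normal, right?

Yes, that's normal. Polyacrylamide swells in water, especially after a methanol or ethanol destain, and the ladder expands along with your samples, so size comparisons still hold. The long soak has probably given you a clearer background too.

Just photograph it as it is, on a light box or a clear plastic sheet over white paper. A little water underneath helps you slide out bubbles, and shooting straight down with the flash off avoids glare. Support the whole gel when you lift it, since swollen gels tear more easily.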